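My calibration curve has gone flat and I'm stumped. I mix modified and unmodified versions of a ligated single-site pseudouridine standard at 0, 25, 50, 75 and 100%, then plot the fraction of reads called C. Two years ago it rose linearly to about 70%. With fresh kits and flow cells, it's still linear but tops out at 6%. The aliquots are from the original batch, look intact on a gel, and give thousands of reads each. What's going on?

Most likely your standard is fine and the basecaller has changed. Two years ago you were probably using RNA002, whereas fresh kits are RNA004, with a different pore and models. Calling pseudouridine as C is a basecalling error, and RNA004 models often read even a fully modified site as U, so a 6% ceiling is plausible. How much error remains varies with sequence context and between labs, so check this on your standard. A straight line suggests that your mixtures still hold their proportions.

The quickest check is to rebasecall the 0% and 100% POD5 files with Dorado's sup model and matching pseudouridine model, then run modkit pileup at the site. If they separate well, rebuild the curve using the modified fraction of reads called U, subtracting the 0% sample's value as background. Don't count C calls as modified, since in real samples they can reflect variants or mismapping. Even if the 100% sample reads somewhat low, a linear curve will correct for that.

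If they don't separate, inspect the site in IGV with base quality filtering off, since pileup defaults can discard the low-quality miscalls you are counting. Then compare current and dwell time in Remora, because the modification model may miss your sequence context. Only if the signals look identical would I suspect the aliquots and confirm the modified stock by nucleoside LC-MS. Pseudouridine is stable in storage, so a mix-up would be likelier than decay.

Fix the model version for standards and samples alike, and don't apply the old curve to new runs.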